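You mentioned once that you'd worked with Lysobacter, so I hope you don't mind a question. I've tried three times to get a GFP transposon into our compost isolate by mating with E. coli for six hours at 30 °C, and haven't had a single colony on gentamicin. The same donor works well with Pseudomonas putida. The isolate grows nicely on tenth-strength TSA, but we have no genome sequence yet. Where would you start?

I have no hands-on experience to draw on, but I'd start by checking whether your isolate is killing the donor. Lysobacter species prey on other bacteria, using lytic enzymes and often a contact-dependent secretion system that can kill E. coli within hours. Your P. putida result shows that the donor itself is sound.

Repeat the mating alongside each partner alone, and count both at zero, two and six hours. Use LB with gentamicin, plus DAP if needed, for the donor. If donor counts collapse only in the mixture, you have your answer. In the same experiment, try one, ten and fifty donors per recipient, using washed, early exponential cells for one to two hours. Watch recipient counts too, since excess donors can kill by repeated mating. Mate on full-strength TSA or LB if the isolate tolerates it, since starvation tends to encourage predation. Then recover for two to three hours in dilute TSB before selecting.

If the donor survives, look at selection next. Confirm that the isolate grows on your plates with gentamicin omitted, since whatever you use against E. coli may inhibit it too. Measure its gentamicin MIC on that same agar and select at two to four times that, because aminoglycosides can be much more potent in dilute, low-salt media. Plate the entire mating and wait a week.

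Also try an 18-hour mating, as six may be too short. If that fails or recipient counts fall, and your donor is RP4-based, add the entry-exclusion gene trbK inside the transposon with a promoter active in Lysobacter. It limits repeated mating, but may hinder later RP4 transfers. The benefit varies by host, so compare survival and colony counts with and without it, at 1:1 and 10:1.

After that, I'd suspect restriction or poor expression of the transposase or marker. Try a mobilisable broad-host-range plasmid with the same marker, such as pBBR1MCS-5. Colonies would point to a transposition problem, so change transposon, or use mini-Tn7 if you only need a GFP label. No colonies would suggest an entry or marker problem, so try another marker or warm the recipient to about 42 °C for ten minutes before mating, checking that it survives.

If killing persists, bypass E. coli by electroporating cells washed in cold 10% glycerol, starting at 1.8 kV in a 1 mm cuvette. A transposome is particularly useful here because it needs no transposase expression.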